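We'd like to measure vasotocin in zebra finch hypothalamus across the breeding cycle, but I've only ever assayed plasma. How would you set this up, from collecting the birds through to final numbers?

I'd assay extracted hypothalamic punches, using eight to ten birds per sex at each stage (paired, laying, incubating and feeding chicks), plus nonbreeding controls. Collect at a fixed hour, interleave stages, and kill within three minutes of disturbance under your approved protocol. Freeze brains on dry ice and store at −80 °C.

Cut 200 to 300 µm frozen sections and punch the paraventricular and supraoptic regions. Whole blocks are easier, but can hide regional changes. Stain the punched sections and exclude misses before assaying, since an off-target punch loses vasotocin while yielding normal protein. Heat the punches in 0.1 M acetic acid at 95 °C for ten minutes, homogenise, reserve some for protein, spin and dry the supernatant.

Your plasma assay should work, but first check dilution parallelism, spike recovery and mesotocin cross-reactivity, expecting to dilute heavily. Balance stages across plates, include a pooled control, and report pg per region and per mg protein.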